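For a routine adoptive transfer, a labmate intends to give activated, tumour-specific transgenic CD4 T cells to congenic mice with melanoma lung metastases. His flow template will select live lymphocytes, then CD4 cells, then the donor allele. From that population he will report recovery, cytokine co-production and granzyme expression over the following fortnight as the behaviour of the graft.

Each reported value comes only from cells that pass every gate, and donors can carry their congenic allele without displaying CD4. Many do so after a week, as established for SMARTA cells in cyclophosphamide-treated hosts. They co-produce cytokines less frequently and later express granzymes more frequently, so this template understates recovery and cytotoxic potential while inflating polyfunctionality.

He should move the donor allele above CD4 and inspect the split in his own model, by tissue and day. Unless hardly any donors are negative, he should report the entire graft and both subsets.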